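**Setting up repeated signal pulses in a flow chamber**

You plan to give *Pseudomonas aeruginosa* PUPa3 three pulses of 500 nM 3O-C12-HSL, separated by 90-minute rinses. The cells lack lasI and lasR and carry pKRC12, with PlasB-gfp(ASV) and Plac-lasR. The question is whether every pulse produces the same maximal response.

The usual design trusts the plasmid for LasR and the degradation tag for a quick reset. In PUPa3, however, the cassette yields no detectable activity and fluorescence lingers for hours. Experience varies across labs, so validate your setup:

1. Use ΔlasI cells with native lasR unless your deletion host demonstrably responds above solvent alone.
2. Locate the plateau with a logarithmic series from roughly 1 nM through at least 10 µM.
3. Rinse low-dose and high-dose cells with signal-free growth medium, and record when each regains baseline.

Replace the 90-minute gap with the measured recovery time.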